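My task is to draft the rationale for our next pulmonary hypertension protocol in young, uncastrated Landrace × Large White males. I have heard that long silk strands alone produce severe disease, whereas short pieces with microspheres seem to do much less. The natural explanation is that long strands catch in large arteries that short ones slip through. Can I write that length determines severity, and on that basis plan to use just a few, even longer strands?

The outcome is something I can state outright. In these pigs, 15 cm silk causes hypertension on its own, leaving large arteries obstructed and mean pulmonary pressure near 50 mmHg four weeks after the final dose.

I cannot say the same for my explanation. Length may well matter, but one 15 cm strand contains as much silk as ten 1.5 cm pieces, and the total amount could be what drives severity. The mild response to short silk with microspheres is also less secure. Using a few longer strands would stake our animals on an unproven mechanism.

I will therefore keep the working recipe of size 0 silk, 15 cm long, flushed in strand by strand, usually 15–30 per session. We will go left, right, left over three weekly sessions and avoid the right cranial lobe. Delivery ends above mean pulmonary pressures of 40, 45 and 50 mmHg in turn, or sooner with declining output, mean systemic pressure below 60 mmHg or total occlusion. My rationale will say that silk alone is sufficient and offer length as one possible reason.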